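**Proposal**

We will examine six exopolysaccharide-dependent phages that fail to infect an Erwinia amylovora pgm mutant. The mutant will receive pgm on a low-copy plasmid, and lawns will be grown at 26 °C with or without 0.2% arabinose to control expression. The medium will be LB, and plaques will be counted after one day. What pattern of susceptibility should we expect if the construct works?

**Review**

The two conditions differ by an entire chemical, while the interpretation concerns just one of its actions. Whatever else such a chemical does gets folded into the specific effect. Membrane biochemists encounter this when calcium revives a transporter in artificial vesicles even though its calcium-sensing domain is absent. The ions probably just stabilise the membranes, yet the protein looks regulated.

In your design, arabinose has calcium's double role, since it both drives the promoter and supplies sugar to a metabolic mutant. A working construct should give plaques on induction, but a broken one may too, so you risk overstating the rescue.

Arabinose is known to restore infection of this mutant by some phages without any added gene. It has no obvious way around Pgm and does not restore measured exopolysaccharide, so we cannot predict which of your six will respond. Add the empty-vector mutant and the wild type on both media, and express every titer relative to the wild type on that medium. The persuasive pattern is a sensitive complemented strain beside a resistant empty-vector mutant, both on arabinose. For any phage that infects both equally, repeat with the native promoter.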